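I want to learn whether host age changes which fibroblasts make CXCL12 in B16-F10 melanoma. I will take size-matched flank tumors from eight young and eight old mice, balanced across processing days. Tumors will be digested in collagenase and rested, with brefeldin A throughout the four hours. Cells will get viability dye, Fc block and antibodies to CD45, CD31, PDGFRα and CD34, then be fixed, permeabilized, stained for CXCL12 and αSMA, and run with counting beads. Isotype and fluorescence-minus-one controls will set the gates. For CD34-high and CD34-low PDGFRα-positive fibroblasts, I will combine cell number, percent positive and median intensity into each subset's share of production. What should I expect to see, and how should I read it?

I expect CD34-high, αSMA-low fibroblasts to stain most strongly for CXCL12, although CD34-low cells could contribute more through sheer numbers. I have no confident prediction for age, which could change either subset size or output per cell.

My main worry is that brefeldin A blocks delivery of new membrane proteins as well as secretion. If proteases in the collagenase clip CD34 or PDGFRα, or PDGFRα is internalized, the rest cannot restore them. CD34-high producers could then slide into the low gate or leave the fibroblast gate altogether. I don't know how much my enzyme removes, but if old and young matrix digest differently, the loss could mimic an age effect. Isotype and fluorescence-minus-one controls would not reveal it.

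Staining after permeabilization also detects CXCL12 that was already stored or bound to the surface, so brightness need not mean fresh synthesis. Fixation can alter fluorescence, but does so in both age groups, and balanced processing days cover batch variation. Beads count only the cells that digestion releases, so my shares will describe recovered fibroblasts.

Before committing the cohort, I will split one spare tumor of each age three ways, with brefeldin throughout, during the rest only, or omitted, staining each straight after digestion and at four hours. I will use whichever schedule preserves the markers. The surface-bound CXCL12 still needs an answer, because a share is only meaningful if the unwanted signal is small or proportional in both subsets. Have I any reason to think it is? Subsets and ages may differ in heparan sulfate and receptors, so CD34-low cells could stain strongly with protein their neighbors secreted. Some accumulation under brefeldin would not remove that contribution from my totals, and the gating controls would accept it as real CXCL12.

Each tumor will therefore supply an aliquot stained for CXCL12 cold and intact, alongside the permeabilized one. After correcting each for its own background, I will compare subsets per mouse on total minus surface signal, treating the difference as approximate. Uptake can also put borrowed protein inside a cell, so I will sort both subsets for Cxcl12 qPCR. An age shift in both internal protein and transcript will support altered production, whereas bright surfaces with little transcript will point toward capture. I will report subset abundance separately.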